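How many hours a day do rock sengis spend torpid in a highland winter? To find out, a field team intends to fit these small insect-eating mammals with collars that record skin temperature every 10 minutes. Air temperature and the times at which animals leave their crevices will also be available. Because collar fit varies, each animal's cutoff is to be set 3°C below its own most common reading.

Think of a record as a mixture of warm readings and cold ones. The mode belongs to whichever cluster has the tallest peak. If that cluster is cold, the cutoff, mode minus 3°C, falls beneath it and those hours count as normal.

This happens in some wild female little brown bats at a cool site, which stay cold for days or until departure. Whether sengis share the problem is unsettled, but if they do, the plan will shortchange the coldest animals.

The 80th percentile has a fifth of the readings above it. It follows that this alternative is warm only when more than about a fifth are warm.

Since neither statistic guarantees warmth, plot each trace with air temperature, departures, the mode, the pre-departure reading and the percentile. Keep the plan if all three sit on the sengi's warm plateau. Otherwise use one that does, and report the difference. If none does, check the collar, remove faulty readings and first try anchoring on warm spells. Report daily minima too, and test your conclusions without animals that have no warm reference.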